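A procedure that lets molecules rearrange can create the very diversity that we later think we have discovered. Consider PCR on two splice forms of one messenger RNA. Late in the reaction, long and short strands pair into looped hybrids, which can run as extra gel bands and suggest new transcripts. Amplifying the two purified forms together tests whether the procedure alone makes those bands.

In general, ask what known, pure inputs become after the same treatment.

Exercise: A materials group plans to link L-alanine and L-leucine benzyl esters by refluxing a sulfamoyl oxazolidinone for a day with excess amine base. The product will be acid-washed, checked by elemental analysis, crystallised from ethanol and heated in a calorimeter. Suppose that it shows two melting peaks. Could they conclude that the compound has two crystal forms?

Solution: No. The reflux stands where the PCR stood, and the second melting peak may be the extra band. If the α-carbons invert, the solid could contain two compounds with identical elemental composition, and the number of crystal forms would be overcounted. The match has a limit: hybrid strands separate on denaturing, whereas diastereomers persist when dissolved.

Use that difference by recording a solution carbon spectrum. Crystal forms of one compound give the same spectrum, while diastereomers should give closely spaced pairs. Even the published oxazolidinone method can produce such mixtures, probably through deprotonation, so pairs of similar height would be no minor impurity. Evidence is limited, and these benzyl esters need their own test.

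For comparison, make the sulfamoyl chloride with 3.3 equivalents of sulfuryl chloride and no base, trying a small batch first. Combine it with the second ester hydrochloride on ice, add triethylamine last, and stir for 30 minutes at room temperature. Verify a single diastereomer before repeating the calorimetry.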